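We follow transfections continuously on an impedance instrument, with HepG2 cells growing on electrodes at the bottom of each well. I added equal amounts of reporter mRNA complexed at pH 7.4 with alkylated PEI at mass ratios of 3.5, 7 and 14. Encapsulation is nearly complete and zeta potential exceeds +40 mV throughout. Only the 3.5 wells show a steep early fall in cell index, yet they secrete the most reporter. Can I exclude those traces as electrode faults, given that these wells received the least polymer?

The wells losing impedance are also the ones making the most reporter, which an electrode fault would not explain. That pairing suggests a heavier delivered dose. With lipid-bearing polycations, a lean mixture can bind all its RNA, carry a high charge and still form aggregates. These probably drop onto the cells, causing more transfection and more injury than polymer-rich mixtures do.

Keep the traces and confirm cell loss with a live/dead stain, since impedance also responds to shape and attachment. Measure particle diameter at all three ratios after your normal incubation, and again in medium. Look for micron-scale material at 3.5 against a few hundred nanometers or less elsewhere.

If you find it, run ratio 3.5 mixed at pH 7.4 beside ratio 3.5 mixed at pH 5.4, where the amines are more protonated. Give other wells each buffer alone or polymer alone. Smaller particles with a steadier trace and better survival would support aggregation, though they would not prove settling. For future runs, try ratio 7 if it is dispersed and delivers enough, because acidic mixing may cost activity.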